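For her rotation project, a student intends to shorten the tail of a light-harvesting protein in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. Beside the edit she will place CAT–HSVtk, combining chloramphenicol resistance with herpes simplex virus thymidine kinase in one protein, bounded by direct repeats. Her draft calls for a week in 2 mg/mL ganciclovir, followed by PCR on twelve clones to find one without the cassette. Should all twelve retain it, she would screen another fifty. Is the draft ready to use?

The PCR belongs in the plan, but the selection needs rewriting. Even 2 mg/mL ganciclovir causes just a slight growth delay in Ha1 with CAT–HSVtk, an effect whose weakness remains unexplained. She would be picking from a barely enriched population, and fifty more clones could easily all retain the cassette too.

The drug to use is 5-fluoro-2′-deoxyuridine at 10 µg/mL. Wild-type Ha1 tolerates that dose, while most cells with the fusion die within seven days.

She should add it to MA medium at pH 2.0, omit chloramphenicol, and start 1 mL cultures in a 24-well plate at an optical density of 0.2 (750 nm). The plate should stand still at 42 °C in 2% CO₂, with constant light of 30 µmol photons m⁻² s⁻¹. Her calendar needs about three weeks for cassette-free cells to emerge, and she must keep any wells that seem dead along the way.

Once growth returns, she should isolate her twelve clones and continue with one that PCR shows has lost the cassette.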